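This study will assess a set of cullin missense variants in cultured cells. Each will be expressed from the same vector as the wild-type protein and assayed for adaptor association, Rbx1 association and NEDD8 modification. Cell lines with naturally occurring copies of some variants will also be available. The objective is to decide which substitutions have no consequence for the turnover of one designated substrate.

**Rationale.** A clear loss in any of the three planned assays will establish a defect. Passing them will not establish neutrality, since none reports on the substrate. CUL3 E358Q is a conservative change that passes all three in cultured cells, yet it fails to bring down EWS–FLI1 and reduces the binding of that substrate to SPOP. Whether capture or ubiquitin transfer is limiting remains unresolved. Other combinations of variant, adaptor and substrate will each be tested directly.

**Primary outcome.** Substrate abundance will govern classification because it responds to failure at either step. Variant and wild type will be expressed at several matched levels below saturation, with an empty-vector control and no proteasome inhibitor. A run will count only if wild type clearly reduces the substrate. Otherwise, it will be adjusted and repeated.

**Secondary outcome.** Adaptor–substrate binding will be compared in the presence of each cullin. Substrate input will be equalized, because undegraded protein can make a weak interaction look normal. Normal binding will never override an abundance defect.

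**Supporting evidence.** Cullin and adaptor will be depleted one at a time in carrier and wild-type lines, and every depletion will be verified. An increase in substrate restricted to wild-type lines will be read as suggesting an impaired pathway, without attributing it to the variant, since the lines differ in other ways. An increase in both will not clear the variant, because residual activity or a wild-type allele could produce it. The merit of this test relative to alternatives has not been assessed.

**Decision rules.** Variants that reproducibly reduce the substrate less than wild type will be excluded from the neutral class, and half-life will be measured to confirm slower turnover. No mechanism will be assigned from that result. Variants that track wild type throughout the dose series will be reported as functional for this substrate under the tested conditions.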